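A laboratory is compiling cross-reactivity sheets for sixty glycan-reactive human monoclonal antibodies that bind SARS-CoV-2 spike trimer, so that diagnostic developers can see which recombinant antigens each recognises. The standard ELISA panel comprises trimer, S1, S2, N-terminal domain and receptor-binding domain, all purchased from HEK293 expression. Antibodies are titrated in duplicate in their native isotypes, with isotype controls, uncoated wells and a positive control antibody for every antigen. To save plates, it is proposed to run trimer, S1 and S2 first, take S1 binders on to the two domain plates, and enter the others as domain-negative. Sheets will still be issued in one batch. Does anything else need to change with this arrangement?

Sixty antibodies at, say, eight dilutions in duplicate occupy ten plates per antigen, or about twelve with controls. The full panel is then some sixty plates. If half the antibodies fail to bind S1, the shortcut saves about twelve, adds a second round of assays, and delivers no sheet earlier. In exchange, sixty domain entries would be reported without being measured.

That would be reasonably safe if everything displayed by a domain were also displayed by S1. The amino acid sequence is certainly contained in it, but these antibodies recognise glycans. S1 has about thirteen N-linked sites, of which seven or eight lie in the N-terminal domain and two in the receptor-binding domain, and each carries a mixture of structures. That mixture depends on access by processing enzymes, secretion rate and production conditions. A common HEK293 origin removes gross host differences, but separately expressed fragments can still differ considerably in oligomannose content, sialylation and O-glycosylation.

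Presentation matters too. The receptor-binding domain is roughly a third the mass of S1, so equal coating masses offer about three times as many copies, with different exposure and spacing. Individual antibody contacts with sugars are often weak, and binding can depend steeply on whether two arms, or several for IgM, engage together. A modest change in the density of the right glycoform could thus turn background on S1 into clear binding on a domain. I cannot say how many antibodies will behave that way, but it is a credible risk for precisely this collection.

Your controls would not expose it. The positive antibody shows that S1 is coated, without showing that it bears the relevant glycan, while isotype controls and uncoated wells address false positives. Testing a handful of S1 negatives would not clear the others, whose specificities may differ. Writing “not tested” would be honest, but would leave developers without the information they need to choose an antigen.

Drop the S1 gate and run all sixty antibodies against all five antigens, entering negatives only where they were measured.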